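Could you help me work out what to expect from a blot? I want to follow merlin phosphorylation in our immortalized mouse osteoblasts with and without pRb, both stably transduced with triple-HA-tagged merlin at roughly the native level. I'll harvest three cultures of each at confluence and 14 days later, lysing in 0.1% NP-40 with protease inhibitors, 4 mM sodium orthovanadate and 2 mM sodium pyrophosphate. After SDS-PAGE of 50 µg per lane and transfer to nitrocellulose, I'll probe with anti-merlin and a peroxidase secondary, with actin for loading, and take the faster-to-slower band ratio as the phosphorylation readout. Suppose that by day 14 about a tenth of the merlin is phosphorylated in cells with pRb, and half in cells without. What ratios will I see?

If we had one merlin species and its phosphorylated form, our faster-to-slower ratios would be 9 with pRb and 1 without. But anti-merlin sees both endogenous and tagged protein, present in roughly equal amounts. Triple HA adds roughly 3 to 4 kDa, slowing merlin at least as much as phosphorylation is likely to. We therefore have four species, and unphosphorylated tagged merlin runs where we would read it as phosphorylated.

Our buffer could also lose some signal, since vanadate mainly inhibits tyrosine phosphatases and merlin's shift reflects serine phosphorylation. Pyrophosphate gives some protection, so with cold, quick handling this is secondary to a tag that shifts half our protein.

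At day 14, we should expect ratios near 1 in both lines if the two bands simply separate endogenous from tagged merlin. If phosphorylated endogenous merlin merges with the upper band, we get roughly 45:55, or 0.8, with pRb and 25:75, or 0.3, without, and a sharper gel may reveal extra bands. Either way, we won't see 9 versus 1. To recover those ratios, we should probe with anti-HA or use untransduced cells, and confirm that phosphatase treatment collapses the remaining doublet.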